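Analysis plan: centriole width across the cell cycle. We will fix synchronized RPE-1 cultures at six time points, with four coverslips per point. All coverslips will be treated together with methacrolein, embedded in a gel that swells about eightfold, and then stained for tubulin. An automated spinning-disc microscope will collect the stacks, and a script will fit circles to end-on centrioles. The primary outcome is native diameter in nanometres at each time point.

Each fitted diameter arises from two things, the centriole's true width and how far that centriole expanded. The second depends strongly on anchoring time. Expect rings about 15% smaller after 20 minutes in methacrolein and a third smaller after 3 hours, although the gel still swells normally. Coverslips left waiting in a large batch could therefore mimic a cell cycle effect.

We will stagger the coverslips so that each receives 8 minutes in 0.1% (v/v) methacrolein at 37 °C, within the 7–10 minute optimum. Three 5-minute PBS washes will follow immediately, before any gel solution is added. Much shorter exposure also reduces expansion.

Before converting to nanometres, we will measure about 20 end-on control centrioles at one position along the barrel. Their mean diameter, divided by an independently established native diameter for the same marker, must match the measured gel factor. Otherwise we will test 3, 7, 10, and 20 minutes, then adjust denaturation. Because the window rests on limited evidence, this check will precede the full run.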